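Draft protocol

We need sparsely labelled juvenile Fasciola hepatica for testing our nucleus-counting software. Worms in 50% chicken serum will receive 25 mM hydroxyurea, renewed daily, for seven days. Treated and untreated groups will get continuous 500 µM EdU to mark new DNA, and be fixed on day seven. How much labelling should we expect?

Comments

Unequal labelling time is the obvious concern, but both groups share one schedule. The long, strong exposure does raise the possibility of injury being read as simple inhibition. After this regimen, growth resumes within three days of washout while labelled nuclei stay scarce, so demanding a transcript's rebound could reject a true stem-cell gene.

That error requires an inference about recovery. You will fix on day seven and want only sparse labelling. Cells may well be harmed, but neither paused nor dead cells copy their DNA, so either serves. Expect roughly 15% of the untreated count.

1. Treat and label as drafted.
2. Fix and stain both groups together.
3. Compare the software's counts with manual ones.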